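Dear student,

A spider can sit for years in 95% ethanol on a shelf and still yield thousands of gene sequences from its RNA. Drying probably slows the damage, and overlapping fragments are enough to reconstruct the genes.

Similarly, preparations of cell vesicles briefly treated with detergent, then dyed, can still speckle cells with fluorescence, although they were meant as blanks. What persists is unknown. In both cases, something written off remains detectable.

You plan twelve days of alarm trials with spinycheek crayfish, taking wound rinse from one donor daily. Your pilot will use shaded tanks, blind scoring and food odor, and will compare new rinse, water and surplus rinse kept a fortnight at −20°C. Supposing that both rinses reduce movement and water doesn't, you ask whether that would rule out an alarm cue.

That inference needs storage to abolish the signal, and detection often survives on remnants. Your freezer stands where the ethanol and detergent stood, so you could be dismissing a real alarm response.

In northern crayfish, rinse can stay effective for about a month at −20°C, even at one donor per 10 L of dosing solution. The reason is unknown and other labs' experience is mixed, so repeat your comparison with both rinses diluted tenfold. If it holds, collect 100 mL from each of three donors, pool it and freeze daily portions at once. Dilute after thawing, and retain water controls throughout. You would spare nine animals and stop donor differences from masquerading as day effects.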